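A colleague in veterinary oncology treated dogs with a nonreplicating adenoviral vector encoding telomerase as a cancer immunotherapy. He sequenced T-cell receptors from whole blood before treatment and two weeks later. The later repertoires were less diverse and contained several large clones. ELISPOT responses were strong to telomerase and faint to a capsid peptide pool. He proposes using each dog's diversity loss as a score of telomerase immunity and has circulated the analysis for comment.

The score cannot yet be read as telomerase immunity. An empty vector can narrow the blood repertoire about as much as one carrying an antigen. The faint capsid ELISPOT offers little reassurance, since it measures one cytokine against selected peptides, while sequencing includes any clones responding to other particle proteins or producer-cell material. In mice, the background drop can be roughly tenfold. That evidence is thin and comes from another platform, so he needs to measure it in dogs.

1. Above all, obtain a comparable group given empty vector with the same production process, dose, route and schedule. Sequence both groups before and after every injection. A buffer-only group would additionally reveal the effects of handling and time.

2. Downsample to equal depth and calculate D = exp(−Σ p ln p) from the clonotype frequencies p. Compare the dogs' log10(D_after/D_before) values between groups. Only a change beyond the control's supports a telomerase effect, although matching drops would not show that treatment failed.

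3. Add up frequencies in bins bounded at 0.01%, 0.1% and 1%. The share above 1% may distinguish groups that diversity cannot. Weigh any gap against variation among dogs.

4. Search for V and J biases and shared clonotypes recurring only in vaccinated dogs, expecting few identical sequences. Check that clonotypes common to all baseline samples stay stable, as a rough test for bystander effects.

5. Where suitable canine peptide–MHC multimers exist, sequence sorted cells to validate the candidates. Otherwise, label them unconfirmed.

6. Restimulate cells with the complete vector preparation to look for immunity the capsid pool missed. This complements the control group and cannot stand in for it.

If no control is feasible, he should drop the score and report that treatment was followed by clonal expansion and lower diversity, with telomerase and vector contributions unresolved. The ELISPOT remains separate evidence that a telomerase response exists.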